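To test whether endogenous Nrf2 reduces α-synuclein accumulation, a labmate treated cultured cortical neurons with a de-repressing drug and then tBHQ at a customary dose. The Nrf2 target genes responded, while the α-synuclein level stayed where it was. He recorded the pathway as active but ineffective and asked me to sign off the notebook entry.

Calling the pathway ineffective risks a false negative. tBHQ itself stresses neurons, which may cancel Nrf2's benefit, though that link remains unproven. He should titrate tBHQ and CDDO-TFEA for 8 hours, match doses by Srxn1 induction in astrocytes, and compare the stress gene Jun in astrocyte-free neurons. He needs an activating dose that leaves Jun flat and neurons alive at 24–48 hours. This usually favours CDDO-TFEA near 250 nM, which does reduce α-synuclein after de-repression. I will sign once he has repeated the experiment with an activator that passes.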